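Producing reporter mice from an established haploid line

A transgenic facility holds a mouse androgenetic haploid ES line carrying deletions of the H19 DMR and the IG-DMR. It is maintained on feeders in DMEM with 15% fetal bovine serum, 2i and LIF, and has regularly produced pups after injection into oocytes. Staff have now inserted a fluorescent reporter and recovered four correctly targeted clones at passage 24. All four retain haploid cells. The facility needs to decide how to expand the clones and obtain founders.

The facility should follow its established procedure. Culture history is a serious concern when donor cells depend on paternal methylation at intact H19 and IG differentially methylated regions (DMRs). Ordinary 2i strips that methylation, and it also fades in serum medium when a Src inhibitor replaces the MEK inhibitor. Such lines are therefore derived with Src inhibitor, CHIR99021 and LIF throughout, and are moved to serum-free N2B27 after one or two passages.

In this line, both regions have been deleted. The deletions substitute for the effect of paternal methylation, and no medium can erode them. Rederivation would address a problem these cells do not have. The work proceeds as follows.

1. Confirm the reporter junctions and both deletions in each clone by PCR. Bisulfite sequencing of the deleted regions is unnecessary because there is no template to read.
2. Expand the clones on feeders in the current medium, conventionally containing 1 µM PD0325901, 3 µM CHIR99021 and 1,000 U/mL LIF. Freeze reserve vials promptly.
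3. Stain with Hoechst 33342 and sort the haploid G1 peak, since haploid cultures spontaneously become diploid. Check chromosome counts and test for mycoplasma.
4. Prepare donor cells by the facility's usual method and inject one into each mature oocyte. Activate the reconstructed oocytes and culture them overnight.
5. Transfer two-cell embryos into the oviducts of pseudopregnant females, keeping each clone's embryos separate.
6. Recover pups at term by caesarean section, weigh and foster them, and genotype them for the reporter. Express the yield as live pups per embryo transferred.
7. Breed the founders and select offspring that carry the reporter without either deletion.

Using at least two clones is sensible, because editing and prolonged culture can introduce unrelated defects. If one performs poorly, examine its ploidy and karyotype, and compare it with the parental line injected under the same conditions.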